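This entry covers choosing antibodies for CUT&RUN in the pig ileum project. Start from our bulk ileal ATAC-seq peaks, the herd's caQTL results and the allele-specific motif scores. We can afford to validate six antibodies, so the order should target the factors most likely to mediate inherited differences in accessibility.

1. Define each cell type's open regions using age-matched pig ileum single-cell ATAC data. Unrelated animals suffice because you only need coordinates.
2. Limit caQTLs and tested, non-associated SNPs alike to each set, so its normal motif content cancels out.
3. Compare their motif disruption rates by Fisher's exact test within sets, correcting across all tests. Pooling alone can wash out lineage-specific factors, leaving them off the order.
4. Add pooled hits to cover broad regulators.
5. Choose candidates expressed in the matching cells, because related proteins share motifs.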